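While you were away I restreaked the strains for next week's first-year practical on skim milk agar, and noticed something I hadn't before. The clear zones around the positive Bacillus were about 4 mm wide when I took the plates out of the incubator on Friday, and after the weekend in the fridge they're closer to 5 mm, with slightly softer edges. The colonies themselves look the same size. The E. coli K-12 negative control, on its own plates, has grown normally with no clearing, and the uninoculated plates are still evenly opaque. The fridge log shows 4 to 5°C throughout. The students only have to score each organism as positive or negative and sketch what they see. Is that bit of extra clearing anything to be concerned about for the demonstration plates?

No, that's normal, and the plates are fine to use. The protease that the Bacillus had already secreted keeps diffusing and slowly digesting casein at 4 to 5°C, even though the colonies have stopped growing. That gives slightly wider zones with softer edges, and your controls are behaving exactly as they should.

Keep the plates inverted and bagged in the fridge. The zones may widen a little more by next week, but the scoring won't change. Have a look two days before the class, which leaves time to streak a fresh plate if neighbouring zones have merged too much to sketch. On the day, take them out about half an hour early so that condensation clears, and have the students view them against a dark background.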